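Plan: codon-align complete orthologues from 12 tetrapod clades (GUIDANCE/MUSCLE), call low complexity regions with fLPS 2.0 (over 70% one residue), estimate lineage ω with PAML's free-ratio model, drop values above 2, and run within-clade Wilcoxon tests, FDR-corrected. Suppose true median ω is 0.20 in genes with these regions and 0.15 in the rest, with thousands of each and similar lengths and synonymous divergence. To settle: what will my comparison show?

The signal begins as roughly a third more nonsynonymous change per synonymous change in genes with low complexity regions. It first passes through alignment, where repeats are the hardest part to place. Misaligned codons can inflate ω, while removing unreliable columns can discard rapidly changing sites and lower it. These regions usually occupy only a small fraction of a protein, however, so most of each estimate comes from the remaining sequence. With GUIDANCE filtering, a modest change in the gap is plausible, but its loss would require the excess to be concentrated almost entirely in the discarded columns.

The genes are next sorted by the 70% purity rule. This leaves some weakly biased proteins in the comparison group, but it also defines the groups whose true medians are stated. The threshold therefore limits which regions the conclusion describes, without itself manufacturing a difference in ω.

The free-ratio model then produces noisy estimates on short branches, including zeros and very large ratios where synonymous changes are scarce. Dropping values above 2 mostly removes those unstable ratios, along with a few real episodes of rapid evolution. The cutoff is ten times the higher median, and similar lengths and synonymous divergence should make the losses similar in both groups. Removing a few percent from the upper tail shifts each median only slightly. Erasing the gap would require a much larger and strongly unequal loss, which nothing here suggests.

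The comparison should show higher ω in genes with low complexity regions, with medians near 0.20 and 0.15, perhaps slightly lower after filtering. With thousands of genes per group, the Wilcoxon tests should remain significant after FDR correction in most or all clades. Both groups would still be predominantly under purifying selection, and the difference alone would not establish positive selection or show that the regions cause it.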